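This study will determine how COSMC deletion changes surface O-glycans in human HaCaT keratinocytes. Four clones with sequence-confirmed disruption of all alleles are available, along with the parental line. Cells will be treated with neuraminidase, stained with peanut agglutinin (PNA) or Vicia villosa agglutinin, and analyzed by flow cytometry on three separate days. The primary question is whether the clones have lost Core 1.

Genotype alone will not qualify a clone as Core 1-free, because the presumed pseudogene COSMC2 may weakly replace COSMC as the chaperone for C1GALT1. We will define background with C1GALT1-knockout HaCaT cells and calculate relative PNA binding from median fluorescence as (clone − background) / (parental − background). A reproducible, population-wide excess will be treated as probable Core 1, and the loss reported as "strongly reduced." Because support for compensation is limited to lectin staining in a few lines, we will test whether additionally deleting COSMC2 removes that excess.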